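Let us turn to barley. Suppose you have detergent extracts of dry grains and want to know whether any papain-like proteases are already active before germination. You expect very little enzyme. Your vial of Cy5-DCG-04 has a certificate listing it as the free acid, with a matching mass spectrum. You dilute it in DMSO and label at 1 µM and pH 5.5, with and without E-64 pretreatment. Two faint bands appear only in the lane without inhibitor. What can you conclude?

You can conclude that the extract contains active papain-like proteases, seen as two labelled species. Before accepting a gel like this, though, it is worth asking which form of the probe went in. The standard product is an ethyl ester. In a detergent extract with little protease, that form can label so many bystanders that the true targets are obscured. Had you bought it, you would first give it an hour in 10 mM NaOH and 10% DMSO to release the acid, and check whether the background fell.

But look at the certificate. You already have the acid, and its mass confirms that. There is no ester to remove, and adding base would only risk harming the epoxide and the dye. Diluting it straight from the vial was correct.

So carry on in the normal way. Confirm equal loading, record the sizes of the two competed bands, and repeat with independent extracts. Remember that two bands could be two processed forms of one enzyme, so naming them will take mass spectrometry or genetics.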